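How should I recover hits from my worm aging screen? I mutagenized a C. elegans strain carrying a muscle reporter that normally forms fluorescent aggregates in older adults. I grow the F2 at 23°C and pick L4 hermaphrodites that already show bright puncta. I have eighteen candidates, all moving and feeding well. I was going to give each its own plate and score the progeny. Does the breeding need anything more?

Candidates like yours appear when a heterozygous F1 selfs and produces homozygous F2, and each F2 then makes its own limited supply of sperm. Recovery becomes difficult when selection waits until about Day 4 of adulthood, after that supply has mostly gone. Such screens benefit from a day of FUdR as adulthood begins, followed by withdrawal and later mating with young males. You are picking L4s, whose whole broods lie ahead of them, so go ahead as planned. Let each self on a normal seeded plate, and keep lines whose progeny show early puncta.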